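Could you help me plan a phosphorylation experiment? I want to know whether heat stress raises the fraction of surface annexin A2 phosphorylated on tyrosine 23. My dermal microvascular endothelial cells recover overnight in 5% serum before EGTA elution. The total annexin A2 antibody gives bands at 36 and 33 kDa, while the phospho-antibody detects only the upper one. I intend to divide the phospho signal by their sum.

Such doublets arise when proteases remove the N-terminus, which carries your site, so your ratio partly measures cleavage. A chymotrypsin-like activity, probably from serum, can make most of the lower band, and plasmin makes a nearly identical fragment. Inhibiting just one leaves the other cutting.

Include both fresh 30 µM chymostatin and 0.66 µM α2-antiplasmin throughout stress and recovery. Evidence comes from one endothelial line, so compare neither, each and both, using a C-terminal antibody. Calculate ratios only once signal below 36 kDa is very faint.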